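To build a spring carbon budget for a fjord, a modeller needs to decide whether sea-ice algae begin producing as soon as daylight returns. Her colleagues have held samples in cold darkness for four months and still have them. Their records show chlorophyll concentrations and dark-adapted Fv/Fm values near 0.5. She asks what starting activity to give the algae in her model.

Carbon fixation requires sustained electron flow. Fv/Fm comes from one flash after darkness, so it can persist without that flow and establishes only variable fluorescence. Under irradiance E, steady fluorescence F and flash maximum Fm′ give the working yield, Y = (Fm′ − F)/Fm′. Assigning half the light to photosystem II gives relative transport, 0.5 × Y × E. Measure this in 20-second steps up to saturating light, and assume immediate activity only if transport is measurable. Otherwise, verify the instrument and track recovery for at least a week. Absolute carbon rates need separate calibration.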